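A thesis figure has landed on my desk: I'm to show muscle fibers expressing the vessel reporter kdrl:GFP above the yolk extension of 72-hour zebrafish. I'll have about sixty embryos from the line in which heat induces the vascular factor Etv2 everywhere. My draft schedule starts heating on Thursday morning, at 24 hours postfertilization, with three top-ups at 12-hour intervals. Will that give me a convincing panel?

In this line, four inductions 12 hours apart leave no reporter-positive muscle at 72 hours, although a single induction does leave some. My top-ups would remove the very thing I'm meant to photograph. They would also give me fainter native vessels and swelling around the heart.

So I'll record the spawning time on Wednesday and have the bath at 38.5°C before the embryos reach 24 hours. I can't let that slip, because responsiveness is already falling and ends at about 30 hours. After 30 minutes of heat they go back to 28.5°C until Saturday. Equally heated siblings without inducible Etv2 will supply the control panel. I should expect only some fibers to turn green, along with some damaged vessel sprouts.

The thesis writer is bound to ask, "Does anyone actually know why more shocks give you less?"

The cause hasn't been settled. Repeated Etv2 might shut down vessel identity, or it might just harm the embryo and the converting cells. Either explanation leads to the same choice, so I'll heat once on Thursday morning.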